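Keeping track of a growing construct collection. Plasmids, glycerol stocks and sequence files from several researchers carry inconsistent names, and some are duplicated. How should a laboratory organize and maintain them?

Give every construct a permanent, meaningless ID, such as pAB0001, and use it on the plasmid tube, glycerol stock and sequence file. Keep descriptions in one shared register, recording insert, backbone, tags, resistance, host strain, parent, maker, location, verification date and all old names. Any sequence change gets a new ID. A spreadsheet with version history handles a few hundred constructs, while Benchling or a similar system is better for larger collections or linked maps.

Number new constructs from today, then tackle the backlog, starting with those in use, published or made by people about to leave. Identify duplicates by sequence, since matching names can hide different plasmids. Whole-plasmid sequencing costs roughly $15 per sample and is usually cheaper than detective work. Quarantine doubtful tubes, and discard duplicates only once the retained copy is verified.

Store each verified clone in 15 to 25% glycerol at -80 °C, with a backup in another freezer and DNA at -20 °C. Use printed cryogenic labels, scrape stocks without thawing them, and keep one read-only annotated GenBank file per ID.

Appoint a curator to spot-check boxes twice a year, and make depositing constructs part of leaving the lab. Sending published plasmids to Addgene also gives you an off-site backup and saves handling requests.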